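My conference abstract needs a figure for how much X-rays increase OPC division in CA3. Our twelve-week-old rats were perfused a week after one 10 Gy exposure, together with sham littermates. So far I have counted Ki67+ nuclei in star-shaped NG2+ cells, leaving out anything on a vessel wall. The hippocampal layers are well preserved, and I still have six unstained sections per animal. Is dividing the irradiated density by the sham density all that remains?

You first need to exclude microglia. Well-preserved tissue can contain dividing microglia that are both star-shaped and NG2+, and your exposure should raise microglial division roughly eightfold. Your present ratio may therefore exaggerate a real OPC increase.

Use four sections per animal for combined Iba1, NG2 and Ki67 labeling. In confocal stacks spaced at about 0.5 µm, check which markers enclose each Ki67+ nucleus. Record Iba1+ cells as microglia or macrophages even when NG2+, and keep nonvascular NG2+/Iba1− cells as presumptive OPCs. Label the last two sections for NG2, Iba1 and PDGFRα to verify that nearly every NG2+/Iba1− cell expresses PDGFRα.

Find each group's c, the proportion of NG2+/Ki67+ cells carrying Iba1, since no reliable standard value exists. Then multiply your ratio by (1 − c_treated)/(1 − c_sham). Hypothetically, fractions of 0.40 after irradiation and 0.10 in shams would reduce sixfold to fourfold.

Quote both dividing populations per cubic millimeter of CA3. If the deadline comes first, write "proliferating NG2+ cells" and state that these may include microglia as well as OPCs.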